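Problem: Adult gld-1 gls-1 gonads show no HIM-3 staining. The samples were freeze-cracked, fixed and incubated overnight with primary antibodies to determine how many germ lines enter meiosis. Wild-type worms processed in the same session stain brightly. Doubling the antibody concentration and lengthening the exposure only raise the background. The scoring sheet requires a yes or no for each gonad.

Likely cause: This genotype lacks detectable HIM-3 despite entering meiosis. Deleting RNA regulators can abolish a marker without stopping the process it normally labels, so entering "no" would create false negatives.

Remedy: Stop optimizing HIM-3 and stain a new batch for phospho-SUN-1, REC-8 and DNA. Avoid total SUN-1 antibodies, which also label premeiotic cells. Enter "yes" where nucleoplasmic REC-8 weakens markedly, nuclei become crescent-shaped, and the zone that follows has phospho-SUN-1 at its nuclear envelopes. Occasional labeled nuclei are insufficient, because dividing cells can stain too.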